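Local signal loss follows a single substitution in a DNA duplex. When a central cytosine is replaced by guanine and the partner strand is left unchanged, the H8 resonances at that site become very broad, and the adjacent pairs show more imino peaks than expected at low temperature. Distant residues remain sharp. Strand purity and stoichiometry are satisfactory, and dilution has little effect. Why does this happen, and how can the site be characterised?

The substitution creates a G–G mismatch, which is most likely flipping between two Hoogsteen arrangements. Usually one guanine is syn and the other anti, and they can swap roles. Exchange on roughly the millisecond timescale broadens their H8 signals, while cooling slows it enough to reveal separate neighbouring iminos for each state. Local slippage is the next candidate if the flanking bases allow alternative pairing. Sharp distant signals and the dilution result argue against aggregation or hairpins.

Start with spectra every 5 °C from about 0 to 45 °C, staying below melting. Exchanging H8 signals should split on cooling and merge on warming.

At the best resolved low temperature, record NOESYs in D2O at 50 and 200 ms, and in water at about 150 ms. At short mixing times, a syn guanine gives an H8–H1′ peak comparable to cytosine H5–H6. Broadening can hide it, so a weak peak doesn't establish anti. Add a ROESY at 30 to 50 ms, where exchange peaks have the same sign as the diagonal. Peak integrals give populations, and exchange buildups give rates. Flipping preserves the flanking pairs, whereas slippage changes their partners.

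To trap each orientation, replace each guanine in turn with N1-methylguanine, which cannot donate an imino bond and so takes the syn position. Look for its C8 about 4 ppm downfield of anti values in a natural abundance 13C HSQC. The syn imino should vanish while the others barely move. Widespread shifts suggest an altered structure. Alternatively, 8-bromoguanine favours syn. This removes that H8, so follow the neighbouring iminos. If each substitution selects a different one of the original peak sets, you have strong evidence for flipping, though symmetric flanks make the orientations equivalent.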